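When does a poor score really belong to the thing being scored? I have been reading about indole, which can protect Pseudomonas bacteria against an antibiotic. Some mutants seem to lose this protection, yet regain it with less indole or more. Possibly their mutations change the balance between the defences it triggers and the stress it causes.

What I take from this is that a setting tuned for one candidate can lie outside another's working range, and the mismatch then passes for inability. That bears on my next job.

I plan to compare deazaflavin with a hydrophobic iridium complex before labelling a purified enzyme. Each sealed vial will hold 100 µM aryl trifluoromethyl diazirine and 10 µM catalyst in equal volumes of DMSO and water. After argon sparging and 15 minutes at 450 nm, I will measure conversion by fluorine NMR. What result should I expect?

Iridium is my normal strain, the solvent is its customary dose, and deazaflavin is the mutant made to accept it. The analogy makes me suspicious, but the prediction needs a chemical fact. Excited deazaflavin oxidises DMSO to dimethyl sulfone and wears out faster for doing so. I should expect iridium to finish and deazaflavin to fall somewhat short, even though in buffer it can finish within about five minutes. I would wrongly write it off as sluggish.

Unlike the microbiologist, I needn't search a whole dose series, since 2% DMSO is known to be tolerated. I will add deazaflavin vials containing 980 µL of phosphate-buffered saline and 10 µL each of the DMSO stocks, 10 mM diazirine and 1 mM catalyst. I will sparge for 10 minutes, take points at 1, 2, 5 and 15 minutes, and use that curve as my measure of its activity.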